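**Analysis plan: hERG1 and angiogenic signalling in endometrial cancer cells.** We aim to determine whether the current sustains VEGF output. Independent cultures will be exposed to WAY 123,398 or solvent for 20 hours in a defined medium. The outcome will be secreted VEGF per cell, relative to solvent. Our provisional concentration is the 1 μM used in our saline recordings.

**Dose selection.** Measured block will determine the final concentration. In serum-free Opti-MEM, 15 minutes at 37°C sharply reduces this dose's block of hERG1 in HEK cells. Whether our medium does likewise is unestablished, and such a loss could produce a false negative.

We will therefore test 1 and 40 μM freshly diluted in saline, after 15 minutes in our medium at 37°C, and after 20 hours with cells. Tail current will be recorded at −120 mV following 10 seconds at 0 mV. Block will be its percentage reduction from the matching drug-free saline or medium.

**Main comparison.** If 1 μM retains its block, we will compare it with solvent. Otherwise, we will relate VEGF to measured block across concentrations reaching strong block after incubation.

**Specificity.** Effects at raised concentrations will be assessed against a second blocker, cell numbers, an additional secreted protein, and a line expressing EAG channels without hERG1, tested up to our highest concentration.

**Decision rule.** An absent VEGF response will be classed as inconclusive unless the 20-hour medium blocks strongly.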